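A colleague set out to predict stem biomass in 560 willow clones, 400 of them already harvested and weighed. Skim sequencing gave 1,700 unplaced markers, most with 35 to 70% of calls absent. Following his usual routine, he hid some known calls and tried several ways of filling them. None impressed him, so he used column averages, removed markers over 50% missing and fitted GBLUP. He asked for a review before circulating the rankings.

The main revision is to select the filling method on biomass prediction. His check measured genotype recovery, usually expressed as R² = 1 − sum((true − imputed)²)/sum((true − mean)²). Rare alleles, weak linkage disequilibrium and distant kinship all depress it, and even a median near zero cannot rule an imputer out. GBLUP combines information over many markers, so individually poor guesses may still sharpen relationships that averages blur. The payoff tends to be highest in very incomplete data, exactly where his check is most discouraging.

I would rerun the analysis as follows.

1. Restore the markers with up to about 70% absent calls. Removing them usually costs accuracy unless the others already cover the genome densely.
2. Put harvested clones, unharvested clones and any genotyped relatives in one matrix, without biomass.
3. Apply random forest regression, starting from column averages. Take markers from fewest gaps to most, grow 100 trees on each one's observed calls with the remaining markers as predictors, and overwrite its gaps with unrounded estimates.
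4. Track sum((new − old)²)/sum(new²) after every sweep. Once it goes up, stop and use the previous sweep's matrix. Allow ten sweeps at most.
5. If that takes too long, try expectation maximization or nearest neighbors across markers. Expect the latter to recover calls badly where markers have no partner with r² of at least 0.5.
6. Compare each candidate matrix and marker cutoff with average filling on identical, repeated folds. Pick by correlation with withheld biomass. Inspect subpopulations separately, since group differences can flatter the pooled figure, and redo the comparison for any further trait.

This advice rests on cereal data with mostly random gaps. Willow may gain little, and step 6 will show whether it does. Even if the rankings improve, he should not treat individual imputed calls as verified genotypes.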